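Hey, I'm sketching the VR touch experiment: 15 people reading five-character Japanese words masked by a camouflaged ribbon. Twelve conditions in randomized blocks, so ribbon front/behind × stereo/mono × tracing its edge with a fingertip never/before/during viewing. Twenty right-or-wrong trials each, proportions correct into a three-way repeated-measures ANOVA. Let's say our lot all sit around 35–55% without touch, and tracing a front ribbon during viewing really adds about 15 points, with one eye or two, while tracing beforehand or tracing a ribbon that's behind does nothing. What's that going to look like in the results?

Let's start with what we measure, which is the number of words read correctly out of twenty. Those counts are binomial, so we might worry that ANOVA will invent or hide an interaction. That becomes serious near zero or 100%, where variance shrinks and effects get compressed. Our scores run from about 35% to 70%, where the sampling standard deviation stays around 10 to 11 points per cell and the distribution is reasonably bell-shaped. ANOVA should behave well here.

What else could raise the score? A moving finger might direct attention to the word, but a general attention benefit should also appear when we trace the ribbon behind it. Practice gets spread across conditions by the randomized blocks. If touch did nothing, we'd see roughly flat lines across never, before and during, at whatever heights depth and stereo set.

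Now let's size the signal. Pooling stereo and mono gives us forty trials per person for each depth and touch combination. Across fifteen people, the during-minus-never difference has a standard error of roughly 3 points, and the difference between that gain for front and behind has one of roughly 4. Variation in people's true benefit will add to these, but 15 points should usually stand clear.

So we draw two panels, stereo and mono, with the same shape in each. Taking 45% as an example baseline, the front line goes 45, 45, 60, while the behind line stays flat. We'd most likely get a significant depth × tracing interaction, with follow-up contrasts showing during beating both never and before only for the front ribbon. We'd probably also get a tracing main effect, averaging 7.5 points, and perhaps a depth main effect, since the bump adds 5 points to the front average. We wouldn't expect a tracing × viewing or three-way interaction, because the benefit is the same with one eye or two.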